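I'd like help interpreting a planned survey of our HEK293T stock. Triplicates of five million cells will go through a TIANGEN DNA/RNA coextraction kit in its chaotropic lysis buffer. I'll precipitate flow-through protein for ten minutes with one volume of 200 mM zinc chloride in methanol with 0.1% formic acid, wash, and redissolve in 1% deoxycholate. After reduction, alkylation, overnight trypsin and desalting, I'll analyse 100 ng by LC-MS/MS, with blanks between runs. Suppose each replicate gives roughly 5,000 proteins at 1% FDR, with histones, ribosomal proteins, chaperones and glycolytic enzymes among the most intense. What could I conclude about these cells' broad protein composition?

Your protein will come from a column flow-through, whereas precipitation and digestion workflows generally assume a whole lysate, so the first question is whether it reaches that fraction. Histones and ribosomal proteins could in principle stay behind with their nucleic acids. However, chaotropic lysis dissociates those complexes, and finding both groups among your strongest signals would argue directly against a major loss.

Zinc precipitation also relies on proteins aggregating, which residual chaotrope or metal-binding buffer components could hinder. Some selective loss is plausible, but it would have to be severe to change the broad picture. Roughly 5,000 identifications from 100 ng, with abundant nuclear and cytosolic proteins well represented, would make that unlikely. Deoxycholate is also well suited to redissolving and digesting the pellet.

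You could reasonably conclude that your stock has the broad composition expected of proliferating cultured human cells, rich in proteins for chromatin packaging, translation, folding and glycolysis, and that the flow-through supports a useful proteome survey. Treat intensities as an approximate abundance ranking, preferably adjusted for the number of observable peptides, and remember that scarce or very hydrophobic proteins can be present without being detected.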